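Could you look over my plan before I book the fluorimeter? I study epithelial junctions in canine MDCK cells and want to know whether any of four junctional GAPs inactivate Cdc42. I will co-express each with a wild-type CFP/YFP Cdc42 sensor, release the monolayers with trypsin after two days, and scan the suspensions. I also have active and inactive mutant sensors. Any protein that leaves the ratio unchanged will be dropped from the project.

A quick reading of those suspensions could make you discard real GAPs. Trypsinization alone can take a wild-type sensor from almost fully active to baseline, leaving nothing to inactivate. This is known for overexpressed TC10 in HEK293T cells, and your system needs its own check.

1. Measure the wild-type sensor and both mutants in attached and trypsinized cells. Excite near 433 nm, subtract sensor-free blanks, and take R as 527 nm emission over 475 nm emission.
2. Calculate (R − R_inactive)/(R_active − R_inactive) within each preparation. You want a wild-type value near one.
3. Unless the suspension stays high, test your GAPs on undisturbed monolayers with a bottom-reading plate reader or ratio imaging. Uniform harvesting cannot recover lost signal, and you cannot count on ice to preserve it.
4. Include a known Cdc42 GAP and an unrelated GAP in at least three independent transfections. A negative means little unless the starting signal is high and the known GAP works.

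If your suspensions do read low, save that preparation for finding GEFs.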